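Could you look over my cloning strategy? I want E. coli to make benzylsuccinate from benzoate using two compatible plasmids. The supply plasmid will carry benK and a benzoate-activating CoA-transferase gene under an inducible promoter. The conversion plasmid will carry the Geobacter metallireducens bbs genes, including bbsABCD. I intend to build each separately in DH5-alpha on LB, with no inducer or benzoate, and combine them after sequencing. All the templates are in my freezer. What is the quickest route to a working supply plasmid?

Put bbsABCD on the supply plasmid too, even though it looks redundant. The copy on your conversion plasmid cannot help while you are cloning the supply plasmid in different cells.

BenK and the transferase can each be cloned in E. coli, but the two on one plasmid give no correct clones on rich medium without added benzoate. With the benzoyl-CoA-consuming genes alongside, the plasmid can be made and both activities survive. The likely story is that a little uninduced expression acts on traces of benzoate in the medium, stranding CoA in a product the cell cannot use.

Here is how I would proceed.

1. Go through the whole construction route, including holding vectors, and remove any step that depends on recovering benK and the transferase gene by themselves.

2. Join benK, the transferase gene and bbsABCD in a single assembly. Do not plan to add bbsABCD in a later round, since you would then need the very plasmid you are avoiding.

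3. The behavior is known from one E. coli cloning system, and your backbone may differ. To see whether the addition helps in yours, set up the original design on the same day with the same vector, competent cells and uninduced LB. Compare the share of sequence-correct clones, but do not hold up the project for the small version.

4. Sequence the full insert and assay benzoyl-CoA formation. Constructs that harm their host enrich for inactive mutants, so a band of the right size is insufficient.

5. Test uptake by growing your clone and a transporter-free counterpart with and without benzoate. Yours should be slowed more. As a guide, BenK alone makes growth about three times slower in LB with 10 mM benzoate, which hardly affects cells lacking it.

Order primers for the enlarged supply plasmid, and bring in the conversion plasmid once both activities check out.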